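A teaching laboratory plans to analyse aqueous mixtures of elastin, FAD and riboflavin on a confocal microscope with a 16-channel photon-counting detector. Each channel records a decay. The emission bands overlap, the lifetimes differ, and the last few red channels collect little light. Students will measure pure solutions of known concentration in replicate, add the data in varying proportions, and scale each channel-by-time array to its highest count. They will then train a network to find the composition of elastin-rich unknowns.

**Question 1. If the network is nearly perfect on unseen sums, what can the students conclude about the unknowns?**

They can conclude very little, because sums of the training references contain none of the ways in which real mixtures depart from those sums. With one scale factor per array, real fractions can be wrong by around ten percentage points, and a minor component can almost disappear. That behaviour is known for these substances on one spectrometer. On this microscope it is a risk, and its size could differ. The likely cause is the pattern of intensity across channels, perhaps through small spectral mismatches or through noise and leftover background in dim channels.

**Question 2. How should they prepare the inputs?**

They should correct the background, keep 10 ns from each peak, and use 100 ps time bins with the detector's own spectral channels. They then divide each reference by its concentration and sum all replicate combinations in fraction steps of 0.1.

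The decisive step follows the summing. They drop the dim channels, judged from this detector's signal, and divide each remaining decay by its own peak, for synthetic and real data alike. Any error that merely multiplies a channel cancels, although distorted decay shapes remain. Spectral shape is lost and low-count noise grows. How much of the benefit comes from dropping channels and how much from scaling is unknown.

**Question 3. How should they choose the final network?**

They should train both normalizations with and without the dim channels, and score all four on three to five prepared mixtures. One should contain a minor component, and one should be dominated by a flavin. A fresh mixture confirms the winner, and brightness-corrected phasors offer a rough check for anything missed. If all four fail, they should inspect solvent, background and dye interactions, then try new references. They should adopt per-channel scaling without dim channels unless whole-array scaling recovers the real mixtures throughout their working range.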